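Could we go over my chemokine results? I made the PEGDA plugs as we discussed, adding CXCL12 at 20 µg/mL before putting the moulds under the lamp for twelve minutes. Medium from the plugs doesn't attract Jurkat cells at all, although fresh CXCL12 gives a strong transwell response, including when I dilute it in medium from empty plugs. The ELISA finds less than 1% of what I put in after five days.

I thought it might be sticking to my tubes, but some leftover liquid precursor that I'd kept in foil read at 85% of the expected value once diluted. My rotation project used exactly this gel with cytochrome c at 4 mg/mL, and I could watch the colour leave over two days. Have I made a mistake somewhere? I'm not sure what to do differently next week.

I don't think you've made a handling mistake. Most likely the CXCL12 is being damaged or tethered to the network during curing, because the radicals that link PEGDA also attack proteins. Your controls narrow it down nicely: the foil sample shows the protein survives until the lamp, and the empty-plug medium shows that nothing leaching out blocks migration.

The cytochrome c result fits, because you used 200 times more protein. Losing 20 µg/mL would have been invisible then, but is your entire dose now. It also makes simple trapping unlikely, as CXCL12 is the smaller protein. The other possibilities are damage from the lamp's light or heat, and loss during the five-day incubation.

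Next week, load the plugs after curing. Cast blanks now and wash them for five days at 37 °C in 5 mL PBS per 100 µL plug. Sterilise, rinse three times, and soak for 24 hours at 37 °C in five plug volumes of CXCL12 with 0.1% BSA. Start near 2 µg/mL, raising it if the released dose is too low. Rinse briefly, and assay the soak and rinse to calculate uptake. Collect into medium with 0.5% BSA at 2, 6, 24 and 48 hours.

Expect plain PEGDA to release mostly in the first few days. For longer release, add 5% w/v 3-sulfopropyl acrylate potassium salt to the precursor. Its negative charge should hold positively charged CXCL12, possibly for weeks, but check against plain plugs. Confirm any recovery by transwell, since the ELISA can detect inactive chemokine, and test a few dilutions, because too much CXCL12 also reduces migration.

Alongside, put CXCL12 in buffer under the lamp with and without initiator, keeping a matching sample in foil, and incubate a known amount with an empty plug. Loss only with initiator points to radicals. Loss with the lamp alone points to light or heat. Loss with the empty plug means binding or degradation afterwards, so load at 4 °C and collect earlier in serum-free medium with BSA.

If you must cure with CXCL12 present, try about 0.05% LAP at 405 nm, kept cool, for the shortest time that sets a blank gel. This still makes radicals, and you can't count on BSA for protection, so repeat the lamp test first.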